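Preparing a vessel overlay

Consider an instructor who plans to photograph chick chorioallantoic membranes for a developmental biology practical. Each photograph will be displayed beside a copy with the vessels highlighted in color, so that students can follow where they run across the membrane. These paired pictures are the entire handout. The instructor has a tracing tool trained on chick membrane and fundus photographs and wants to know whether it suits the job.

The tool suits this job. Trouble arises when it is used to count branches in fluorescence images of mouse skinfold chambers, where it reports up to about ten times the manual figure despite a plausible overlay. That work calls for one person counting by hand. Here the images are chick membranes, on which people judge its tracing accurate in almost all cases. Its counts and lengths usually run high even there, but the handout uses neither. The instructor should run the photographs through the tool and print the overlays.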